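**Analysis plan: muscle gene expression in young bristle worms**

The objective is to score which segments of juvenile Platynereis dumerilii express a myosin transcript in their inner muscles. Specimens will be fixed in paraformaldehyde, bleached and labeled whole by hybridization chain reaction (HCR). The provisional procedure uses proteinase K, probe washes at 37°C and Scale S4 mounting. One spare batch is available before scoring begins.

In small, bleached Schmidtea mediterranea, the depigmentation solution DEEP-Clear S1 brightens deep HCR labeling, 23°C probe washes roughly triple signal, and Scale S4 abolishes it. If Platynereis responds similarly, we would miss positive segments.

We will therefore divide the spare batch between proteinase K and S1 (30 minutes, 37°C), washing half of each at 23°C and half at 37°C, with no-probe controls. We will mount in glycerol and image single deep planes at fixed settings, measuring background in probed, myosin-negative tissue. We will adopt each change that improves signal over background without damage, and otherwise retain our original step.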